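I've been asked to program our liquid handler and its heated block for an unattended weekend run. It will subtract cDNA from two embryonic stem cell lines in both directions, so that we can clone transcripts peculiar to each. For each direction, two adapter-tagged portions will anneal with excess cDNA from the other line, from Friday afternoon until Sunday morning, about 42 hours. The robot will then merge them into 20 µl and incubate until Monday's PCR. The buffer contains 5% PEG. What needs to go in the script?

Merging the wells won't be enough. With embryonic stem cell cDNA held at 5% PEG, suppression subtractive hybridization yields no amplifiable library once the first annealing runs past about 18 hours. My weekend schedule is more than twice that, so a simple transfer would leave me with nothing in either direction.

The script needs a dispensing step that takes each pool to 15% PEG. With 55% stock, I add a quarter of the pooled volume, or 5 µl to 20 µl. That gives 3.75 parts PEG in 25, which is 15%. The stock is viscous, so I'll set slow pipetting and thorough mixing. The block must not run another denaturation after the merge.

Crowding by PEG speeds annealing, which probably lets the few remaining single strands find partners. With the addition, libraries amplify even after 45 hours, and the long first step improves enrichment.

I'll program 42 hours at 5%, the merge with 5 µl of stock, and 24 hours at 15% before PCR.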